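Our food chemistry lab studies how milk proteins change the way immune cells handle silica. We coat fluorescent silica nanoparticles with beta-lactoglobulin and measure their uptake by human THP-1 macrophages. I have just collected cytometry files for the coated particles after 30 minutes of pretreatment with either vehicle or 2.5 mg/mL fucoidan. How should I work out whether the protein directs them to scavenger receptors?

Those files cannot settle it until you know what fucoidan does to silica alone. At that dose it increases bare polymersome uptake in serum-free RAW 264.7 cells. Whether this extends to your system is uncertain, but it would make receptor involvement look too small.

Rerun uncoated and coated silica together, with both pretreatments, on washed cells without serum. Subtract matching cell-only backgrounds and compute R = fucoidan median / vehicle median per replicate. An R(coated) consistently below R(uncoated) suggests protein recognition, even when R(coated) is near one. Verify the receptor with a blocking antibody.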